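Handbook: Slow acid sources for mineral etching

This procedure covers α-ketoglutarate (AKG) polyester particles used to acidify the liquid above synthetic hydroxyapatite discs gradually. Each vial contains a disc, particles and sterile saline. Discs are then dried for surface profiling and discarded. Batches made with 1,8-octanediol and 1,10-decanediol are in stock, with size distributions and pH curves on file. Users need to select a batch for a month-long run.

The usual approach is to pick the diol by hydrolysis rate, and its flaw is that it ignores what the released diol does to cells. Pre-osteoblasts ingest such particles, and the decanediol version can suppress the differentiation that the octanediol version promotes. Our vials contain nothing living, and the discs never enter culture, so selection by rate is appropriate.

1. Choose the batch whose pH curve best spans the month, including decanediol if it fits. The timing of acid delivery is what this experiment needs to control.
2. Calculate the maximum AKG concentration in mM by dividing the dose in µg/mL by 284 for decanediol polymer or 256 for octanediol polymer. Equal masses carry different amounts of acid.
3. Use one batch throughout a run, because particle size and molecular weight can affect hydrolysis.
4. Include discs in saline alone, since some mineral dissolves without added acid.
5. Follow pH and dissolved calcium in the actual vials. Hydroxyapatite consumes acid, so the filed curves are only a starting guide.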